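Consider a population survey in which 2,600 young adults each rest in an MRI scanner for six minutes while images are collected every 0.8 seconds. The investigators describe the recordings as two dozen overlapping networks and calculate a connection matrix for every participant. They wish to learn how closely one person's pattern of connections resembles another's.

Such matrices arise by reducing each network to one time course and relating it to the others. A broad network, however, contains several distinct signals, and one summary may miss half its variance or more. Merging these signals probably introduces spurious edges that make people look unalike.

The remedy in a large cohort is to fit stochastic PROFUMO at 100 and 150 modes, with about 25 for reference. Broad networks remain while overlapping subcomponents appear, and connectivity becomes sparser and considerably more uniform across participants. This should not be assumed for spatial ICA or hard parcellations, which split networks.

Count the usable group and subject modes before comparing fits, since classic PROFUMO may retain only some 40. The stochastic version may also need uniform smoothing to about 5 mm FWHM and no subject-level SVD reduction. Using all genuine modes, compute partial correlations with a Tikhonov parameter of 0.01, transform them by z = atanh(r), and correlate participants' upper triangles.

The group prior can itself increase resemblance. Re-estimate time courses by regression without it, and confirm that half-scans still identify their owners.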